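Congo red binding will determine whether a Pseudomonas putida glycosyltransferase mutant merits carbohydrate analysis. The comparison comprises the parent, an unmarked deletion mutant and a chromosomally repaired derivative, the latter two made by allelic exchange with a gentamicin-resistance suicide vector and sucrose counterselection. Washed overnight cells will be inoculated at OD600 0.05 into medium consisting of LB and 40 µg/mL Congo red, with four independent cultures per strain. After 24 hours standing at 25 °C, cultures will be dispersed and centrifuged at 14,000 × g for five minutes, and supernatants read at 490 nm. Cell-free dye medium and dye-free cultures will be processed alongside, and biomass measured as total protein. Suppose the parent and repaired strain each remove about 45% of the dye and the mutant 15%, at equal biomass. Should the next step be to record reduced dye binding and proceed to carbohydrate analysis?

The assay measures dye lost from solution, so the interpretation depends on whether anything besides binding could remove it differently among the strains. Congo red can aggregate in salty medium or adhere to plastic, but the cell-free medium undergoes the same incubation and spin. A cationic aminoglycoside could also associate with this anionic dye, which would matter if only some cultures contained antibiotic. Here gentamicin served only in strain construction, the vector has been removed by counterselection, and all three strains grow in the same LB and dye.

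Bacterial growth could alter the reading itself. However, the dye-free cultures account for pigments and residual turbidity at 490 nm. Congo red changes colour at roughly pH 3 to 5, whereas P. putida growing in LB tends to make it mildly alkaline. Chemical reduction of the azo bonds is conceivable in a standing culture, but there is no particular reason for a glycosyltransferase deletion to change it threefold at equal biomass. Altered surface or matrix material is a much more direct explanation.

Poorer growth is excluded by total protein, which is more dependable than turbidity when cells clump. Dispersing the cultures before centrifugation brings pellicle and suspended cells into the same measurement. A secondary mutation acquired during allelic exchange is also unlikely, because repairing the locus returns dye removal to the parental 45%. With four independent cultures per strain, a gap of thirty percentage points is well beyond ordinary pipetting and photometric error.

Congo red does not identify a particular polymer, since it binds some proteins as well as polysaccharides. The mutant might make less carbohydrate, make a different one, or retain material less well at its surface. Those possibilities limit the present claim to dye binding, and they are what the proposed analysis would begin to distinguish. The evidence supports a gene-dependent binding defect with good confidence, while leaving its chemistry open. Reduced dye binding should be recorded, and carbohydrate analysis should proceed as planned.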